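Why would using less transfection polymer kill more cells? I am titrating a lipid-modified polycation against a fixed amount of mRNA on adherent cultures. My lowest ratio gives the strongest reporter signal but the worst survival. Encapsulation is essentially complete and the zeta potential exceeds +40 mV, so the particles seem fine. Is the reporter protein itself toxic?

Measure particle size before blaming the reporter. Low ratios can aggregate despite excellent encapsulation and charge, and aggregates probably settle onto cells, raising both expression and toxicity. Size every ratio after your usual complexation time. If the lowest is micron-sized, remake it near pH 5.4 with the same polymer and RNA amounts, including buffer-only and polymer-only controls. Smaller particles and better survival implicate aggregation, though pH can affect more than size. For routine use, first try a higher ratio that stays dispersed, and confirm that your cells tolerate it.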